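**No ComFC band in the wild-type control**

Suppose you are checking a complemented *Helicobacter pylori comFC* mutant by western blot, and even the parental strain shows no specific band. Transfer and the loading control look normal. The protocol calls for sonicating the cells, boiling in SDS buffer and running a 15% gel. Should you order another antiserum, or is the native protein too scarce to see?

**First action:** Repeat the blot without boiling. With at least one antibody, native ComFC is undetectable in boiled extract and gives a weak, specific band in unboiled extract. This is easy to overlook because the protein is globular, has only about 190 residues and purifies without detergent. The mechanism has not been identified.

**Procedure:** Make fresh extracts of the parental, deletion and complemented strains on ice with protease inhibitors, and avoid warming them during sonication. Add SDS buffer just before loading, as there will be no heat step to inactivate proteases. If your antiserum has not been checked this way, boil half of each sample and run equal amounts alongside. Recognise ComFC by its absence from the deletion strain, since its unboiled mobility may be unusual.

**If every lane stays blank:** Expression remains undetermined. Find your detection limit by adding known amounts of folded, purified ComFC to unboiled extract.

**Routine use:** Keep the antiserum if it reveals a specific band. Unless that band is as strong or stronger after heating, assess complementation with unboiled extracts.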